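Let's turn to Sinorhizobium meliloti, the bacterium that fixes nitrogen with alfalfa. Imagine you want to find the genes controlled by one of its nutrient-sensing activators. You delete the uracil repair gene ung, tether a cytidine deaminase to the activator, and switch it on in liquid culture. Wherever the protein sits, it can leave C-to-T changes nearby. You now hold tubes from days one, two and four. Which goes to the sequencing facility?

Many of you will pick day four, because daughters keep their mothers' mutations. But ask who has the most daughters. A cell peppered with promoter mutations may lag behind its neighbors, and all its edits, including the innocent ones, lose ground together. We think that is why these signals can rise for about a day and then sink across the board, with inducer still present and only modest subculturing. Forced to guess, choose day one.

Now, that mechanism hasn't been proved, and a rhizobium may keep a different schedule. So here is how you find out. Add inducer at an optical density of about one. Every twelve hours, dilute fivefold into fresh inducing medium and put some cells in the freezer, making sure you have samples on both sides of twenty-four hours. Amplify a handful of known targets, some strong and some weak, and read the most altered base in each Sanger trace. Draw the curves, find the top, and send that tube. Induction time is something you optimize, just like an annealing temperature.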